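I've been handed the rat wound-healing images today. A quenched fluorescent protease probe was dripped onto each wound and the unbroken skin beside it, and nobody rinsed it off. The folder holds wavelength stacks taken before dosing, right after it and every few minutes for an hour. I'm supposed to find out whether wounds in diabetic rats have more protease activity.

I should give unreacted probe its own spectrum in the fit. It still glows, so liquid gathering in deeper wounds could pass for activity, even after first-frame subtraction. I'll take that spectrum from just-dosed unbroken skin and the activated one from a wound at peak, removing autofluorescence from both. Then I'll unmix nonnegatively alongside tissue and stage, and compare only activated signal. I don't know that this probe shifts, so I'll check that the normalized shapes differ beyond replicate scatter. Otherwise, I'll need one dye spectrum, baseline subtraction and an inhibitor control.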